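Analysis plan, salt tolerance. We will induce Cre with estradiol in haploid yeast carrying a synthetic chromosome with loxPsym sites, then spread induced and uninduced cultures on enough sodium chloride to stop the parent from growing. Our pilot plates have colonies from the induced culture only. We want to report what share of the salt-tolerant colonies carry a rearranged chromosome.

Customarily, a blank control is taken to mean that every colony is rearranged, but it shows only that growth required induction. Most colonies may be unrearranged. We will therefore install a loxP cassette that Cre flips heritably from Ura+ to Leu+, and select on salt plates lacking leucine. Because this records only Cre activity, we will also test random colonies by PCR across loxPsym sites and sequence some negatives. We will report p + (1 − p)q, with counts and uncertainty, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives.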